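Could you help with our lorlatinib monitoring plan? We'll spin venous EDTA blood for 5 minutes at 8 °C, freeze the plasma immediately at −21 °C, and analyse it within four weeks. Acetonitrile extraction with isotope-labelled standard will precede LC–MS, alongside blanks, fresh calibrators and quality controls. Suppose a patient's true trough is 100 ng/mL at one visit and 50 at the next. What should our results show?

I'm first wondering whether lorlatinib could disappear during four weeks at −21 °C. The labelled standard goes in at extraction, so it cannot correct earlier losses, and fresh calibrators would not reveal them. But lorlatinib is a fairly robust macrocycle, without an ester or a reactive covalent-binding group for plasma to attack. Its metabolism depends mainly on liver enzymes, and prompt freezing slows any remaining chemistry. To mimic the halving, one sample would have to lose half its drug while the other lost none. I would expect storage losses of a few percent at most, as a rough estimate, and equal proportional losses would preserve the ratio anyway.

Could the cool spin shift drug between cells and plasma? A small shift is possible, but five minutes of identical handling at both visits should have little effect on the comparison. After that, the labelled standard should compensate for extraction recovery and ion suppression, and both concentrations are comfortably measurable by LC–MS.

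I therefore expect results close to 100 and 50 ng/mL, each within roughly 10–15%, showing a clear twofold fall. The plan is sound as written, with stored quality controls documenting the four-week stability as part of normal validation. I would treat such a fall as real and check sampling time, adherence, dose changes and enzyme-inducing medicines, as well as whether the first sample was taken early in treatment, before lorlatinib had fully induced its own clearance.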